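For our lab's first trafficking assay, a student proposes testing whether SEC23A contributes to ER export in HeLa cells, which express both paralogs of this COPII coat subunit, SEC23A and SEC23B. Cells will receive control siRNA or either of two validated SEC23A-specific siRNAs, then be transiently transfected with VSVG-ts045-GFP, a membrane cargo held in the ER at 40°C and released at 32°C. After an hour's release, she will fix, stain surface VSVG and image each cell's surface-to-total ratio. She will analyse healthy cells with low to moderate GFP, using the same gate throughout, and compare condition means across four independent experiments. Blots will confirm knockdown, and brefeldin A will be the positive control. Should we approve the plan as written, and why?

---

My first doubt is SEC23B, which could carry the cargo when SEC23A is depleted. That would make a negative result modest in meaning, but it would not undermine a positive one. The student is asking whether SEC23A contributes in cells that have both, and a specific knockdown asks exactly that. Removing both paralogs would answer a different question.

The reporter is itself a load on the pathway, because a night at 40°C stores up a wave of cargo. The size of that wave differs greatly between transiently transfected cells, and it bears on whether SEC23B can cope. Knockdown should leave a working export system with less capacity. A dim cell may never need the missing capacity, whereas a bright one could build a queue that an equally bright control cell clears. So the cells most likely to show a contribution from SEC23A are those her gate discards. She could see almost no difference with good knockdown and a working brefeldin A control, since that drug stops traffic however little cargo there is.

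Heavy expression can stress cells, but she can still exclude visibly unhealthy ones, and comparing cells of equal brightness puts the same burden on both sides. Simply widening the gate and taking one mean would not be enough, because numerous modest expressers could swamp the affected group.

I would ask for a revision before approving. She should include the bright, healthy cells, choose exposures that do not saturate, and report the surface-to-total ratio separately in expression bins defined beforehand from the controls. Each experiment then supplies one knockdown-to-control comparison per bin. I expect little change at low expression and a clearer defect at high expression, which would support a role for SEC23A under heavy load without establishing one for endogenous cargo.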